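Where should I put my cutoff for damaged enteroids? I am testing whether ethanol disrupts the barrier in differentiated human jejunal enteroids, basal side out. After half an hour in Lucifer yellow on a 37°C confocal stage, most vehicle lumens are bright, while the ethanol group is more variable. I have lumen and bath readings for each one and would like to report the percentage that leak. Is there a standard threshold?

No brightness threshold for leakage is safe here, because your glowing controls may be the healthy ones. Their apical pumps face inward, and one of them, probably BCRP, can deliver dye that tight junctions then trap. Damage lets it escape. Not every lab sees this, and the supporting data are slim, so run a loading time course on your own controls.

Verify orientation with an actin stain, then repeat the experiment this way:

1. Preload at 37°C with 100 µM dye until the signal levels off, trying 30 minutes first.
2. Follow about 40 mature enteroids for 90 minutes with calcium present. Calculate R = lumen/adjacent bath, and express retention as R(t)/R(0), counting from the end of loading.
3. Add more EDTA than the medium has divalent cations. After 30 minutes, sealed lumens should have dimmed sharply.

Put your retention cutoff between the untreated and EDTA populations. Pass those that fill, hold and empty. Any that never fill could be leaking or pumping poorly. Since ethanol might affect transport, also test loading with the BCRP inhibitor Ko143, and follow luminal signal after washing out the bath.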